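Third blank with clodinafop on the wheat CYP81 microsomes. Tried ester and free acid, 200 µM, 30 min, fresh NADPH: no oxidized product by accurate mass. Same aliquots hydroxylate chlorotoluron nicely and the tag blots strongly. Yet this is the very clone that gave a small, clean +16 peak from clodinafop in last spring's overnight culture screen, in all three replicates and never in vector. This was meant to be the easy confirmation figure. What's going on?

My best bet is that clodinafop is a real substrate that your microsome assay misses. Wheat CYP81s can oxidize a little of it in yeast cultures yet give nothing detectable as microsomes, possibly because cultures have much longer to accumulate product. Chlorotoluron and the blot show that your enzyme is present and working, but neither validates a clodinafop negative.

Repeat the feed for 24 hours with vector controls, and make a whole-cell time course with MS/MS your figure. That shows turnover, although it gives no specific activity and would not establish a role in wheat tolerance.

If you also need a rate, push the microsomes harder, again beside vector. Try 1 to 2 mg/mL protein with an NADPH-regenerating system at 25 to 28 °C, sampling at one, two and four hours. Use the free acid, the form wheat hydroxylates, at 20 and 200 µM in case the higher dose inhibits. Acidify, extract with ethyl acetate, concentrate tenfold and use targeted MS/MS. Another blank would not overturn the culture result.

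You could also be losing or overlooking the product. Yeast esterases can cleave the ester, so search for the hydroxylated acid in both polarities, whichever form you fed. Spike some positive culture extract into a quenched microsome reaction and work it up. If the peak vanishes, fix recovery or ion suppression.

Less likely, the P450 acts on something the living yeast makes from clodinafop. Test that by giving the microsomes extract from a clodinafop-fed vector culture.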